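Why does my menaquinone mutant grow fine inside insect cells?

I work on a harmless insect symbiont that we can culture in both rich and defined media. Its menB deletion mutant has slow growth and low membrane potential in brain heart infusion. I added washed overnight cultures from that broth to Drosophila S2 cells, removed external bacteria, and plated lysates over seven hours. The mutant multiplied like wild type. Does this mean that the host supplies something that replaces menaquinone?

You can't tell yet. Any menaquinone acquired during preculture stays in the membrane through washing and gets reused. Your broth phenotypes show a shortage for life in broth, but the same amount might sustain several intracellular divisions.

Repeat the assay with depleted bacteria:

1. Verify that the mutant needs menaquinone in defined medium, and find a concentration that lowers yield without lowering viability. Overnight growth at 25 ng/ml suits Listeria, but calibrate your own.
2. Prepare mutant and wild type in that medium with both low and abundant menaquinone.
3. Test every preparation with and without add-back. Titrate this independently, because it may take much more.
4. Score entry separately, calculate doublings as log2(final count/post-entry count), and sample well beyond seven hours.

If only the depleted mutant falters and supplementation restores it, leftover menaquinone probably concealed a need for synthesis. If rescue fails, consider starvation injury, delivery, or a role for an intermediate, which early and late pathway mutants can test. Pursue host supply if depleted cells keep up for many generations. This effect is inferred from growth in one species, so your controls matter.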